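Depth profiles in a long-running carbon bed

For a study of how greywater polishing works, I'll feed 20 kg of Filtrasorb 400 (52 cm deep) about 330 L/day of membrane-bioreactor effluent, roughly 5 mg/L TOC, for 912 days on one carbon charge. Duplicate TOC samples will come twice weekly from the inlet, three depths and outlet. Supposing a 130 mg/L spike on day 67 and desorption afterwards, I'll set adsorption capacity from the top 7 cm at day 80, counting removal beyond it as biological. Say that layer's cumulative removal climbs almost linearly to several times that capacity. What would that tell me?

Activated carbon has a finite adsorption capacity at a given feed concentration. As it fills, its removal rate falls and the cumulative curve bends towards a plateau. A biofilm keeps consuming organic matter as long as it is fed, so under a steady load it gives a straight cumulative line. The top of the bed sees the strongest feed and fills first, making it the best place to distinguish the two.

Your top 7 cm holds about 2.7 kg of carbon and receives about 1.65 g of TOC a day, or roughly 1.5 kg over the run. Desorption after the spike suggests that its readily accessible sites were by then loaded beyond equilibrium with the normal feed, which makes day 80 a reasonable working estimate of capacity.

The thing to weigh is whether the layer was really full, because slow diffusion into fine pores can continue for months. To overturn your reading, though, that uptake would have to be several times everything removed in the first 80 days and continue for over two years with hardly any slowing. Diffusion into a filling adsorbent slows, so it fits a nearly straight line poorly. Some slow adsorption would make you overstate the biological share, while biodegradation already under way before day 80 would make you understate it. Neither is likely to reverse the result. Trapped particles should contribute little, since the feed has passed through a membrane.

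The pattern would therefore tell you that the top layer is working as a biofilter, with biodegradation responsible for most of its long-term TOC removal. The slope after day 80 estimates the biological removal rate. If the total reaches four times your capacity estimate, for example, roughly three quarters of that layer's removal was biological, and it can keep removing degradable carbon long after its adsorption capacity is largely spent.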